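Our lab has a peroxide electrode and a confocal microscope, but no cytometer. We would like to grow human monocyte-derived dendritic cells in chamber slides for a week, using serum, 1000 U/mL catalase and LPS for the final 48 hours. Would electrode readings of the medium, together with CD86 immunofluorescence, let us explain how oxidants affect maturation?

Add live CellROX imaging of the chambers whose medium you sample, keeping microscope settings fixed. Your electrode will see peroxide fall by approximately one-third and miss the rising oxidant signal within the cells. Internal oxidants are partly responsible for their reduced CD86. For each donor, prepare chambers with and without catalase under vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium, and score viability on day 7 too. Attribute a role to intracellular oxidants wherever a compound dims CellROX and offsets the CD86 loss in viable cells.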